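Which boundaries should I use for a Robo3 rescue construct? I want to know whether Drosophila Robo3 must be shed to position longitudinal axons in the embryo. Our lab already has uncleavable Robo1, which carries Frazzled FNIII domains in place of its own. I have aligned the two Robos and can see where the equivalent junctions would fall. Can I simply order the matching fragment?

Hold the order. In cultured cells, that swap leaves Robo3 cleaved as usual and abolishes detectable binding to RPTP69d, a partner that increases its surface level. Failed rescue could then masquerade as a need for shedding.

Find Robo3's own cut by tagging both ends and comparing deglycosylated fragments with truncation standards. Mutate narrowly around it. Keep only variants that show less cleavage, release less ectodomain, still pull down Slit and RPTP69d, and still gain surface expression with RPTP69d. Evidence covers just one chimera, so check any alternative boundaries the same way.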